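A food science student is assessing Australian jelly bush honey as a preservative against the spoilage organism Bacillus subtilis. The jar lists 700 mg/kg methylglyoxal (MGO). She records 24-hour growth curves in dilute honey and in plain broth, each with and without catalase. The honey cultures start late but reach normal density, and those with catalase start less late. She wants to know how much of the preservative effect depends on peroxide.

**1. Can she attribute all the earlier growth to peroxide removal?**

No. Catalase can also partly relieve inhibition by MGO, so that reading may exaggerate peroxide's role. Neither catalase in broth nor a peroxide spike tests for this. The effect rests on limited evidence, so she must check it in her organism.

**2. What should she add and measure?**

She needs artificial honey with 700 mg/kg MGO, diluted identically and tested with and without catalase. Because final density hides a longer lag, she should time each culture to 10% of the untreated maximum blank-corrected OD. Its delay is that time minus the time for broth with the same enzyme treatment.

**3. Suppose the honey delay is eight hours, and catalase removes four hours from it and three from the artificial honey's delay. What follows?**

The peroxide share lies roughly between (4 − 3)/8 and 4/8, or about 13–50%. This unvalidated range assumes additive delays and similar MGO behavior in both mixtures. If the one-hour difference falls within replicate error, she has not demonstrated any peroxide contribution.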